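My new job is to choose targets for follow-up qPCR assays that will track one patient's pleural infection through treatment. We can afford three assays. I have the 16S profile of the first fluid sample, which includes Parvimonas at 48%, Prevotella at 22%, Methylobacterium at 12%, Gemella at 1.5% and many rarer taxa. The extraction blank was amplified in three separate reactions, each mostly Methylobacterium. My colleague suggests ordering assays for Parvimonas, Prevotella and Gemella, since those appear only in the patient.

Most reagent contaminants are so scarce, about one template per reaction or less, that luck decides which tubes receive them. Appearing only in the patient therefore doesn't establish that Gemella came from the patient. If I tracked a stray molecule, later negative results could look like successful treatment. I have to settle the species list before ordering.

My separately amplified blanks agree on Methylobacterium, so I have a usable reference. After removing clusters below 50 reads, I'll check that none of the blanks' other top five contaminants outranks it in the fluid. If none does, my upper line is 12%, and my lower line is 0.2 × 12%, or 2.4%.

Parvimonas and Prevotella clear the upper line and get assays. Anything between the lines and missing from every blank would be a provisional target. Gemella is beneath both. It could be real, but these data cannot justify the third assay.

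Had this been a low-load fluid with no consistent reference, I would have chosen among taxa that recurred in replicate PCRs and that controls couldn't account for.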